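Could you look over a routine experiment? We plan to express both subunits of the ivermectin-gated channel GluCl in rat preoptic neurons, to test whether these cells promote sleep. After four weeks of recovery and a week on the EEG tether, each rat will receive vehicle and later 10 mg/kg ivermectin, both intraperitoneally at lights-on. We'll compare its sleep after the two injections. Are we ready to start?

Disturbed sleep from surgery and cabling is the usual concern, but your five weeks of settling should cover that. I'm less comfortable that the neurons' whole contribution comes from one subtraction, drug minus vehicle. If a compound reaches the outcome by two routes, that subtraction credits both to the one you had in mind. Platelet researchers meet this with GsMTx-4, a blocker of force-sensitive channels that also inhibits a clot-promoting ATP receptor, and so can exaggerate the channels' role in clotting.

Your second route would be ivermectin acting on the rest of the rat. If that keeps the animals awake, your cells will look sleep-promoting whether they are or not.

In mice, 10 mg/kg can increase wakefulness and reduce NREM and REM sleep without any functional GluCl. The window appears narrow, on limited evidence: 5 mg/kg silences without detectably disturbing control sleep, while 2.5 mg/kg leaves sleep unchanged even with both subunits. For rats this is only a suspicion, so test it first. Give some the same surgery with only the β subunit, which makes no working channel. Record 24 hours of baseline and at least 48 hours after each candidate dose, starting at 5 mg/kg, and reject doses that shift any sleep state. Confirm silencing in two-subunit rats, then test whether their ivermectin-minus-vehicle change differs from the controls'.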